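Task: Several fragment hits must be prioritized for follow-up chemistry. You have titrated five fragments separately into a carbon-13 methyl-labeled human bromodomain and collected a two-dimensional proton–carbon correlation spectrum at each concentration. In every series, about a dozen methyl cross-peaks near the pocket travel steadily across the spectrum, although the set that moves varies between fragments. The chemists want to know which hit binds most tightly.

Fit one shared Kd per fragment across its moving methyl peaks, using separate fits to check that they belong together. Individual methyls can disagree enough to reorder the hits, so quoting one is unsafe. Averaging lets extreme values from slight or nearly linear movements distort the answer.

Model each methyl's proton shift as δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where P is total protein, L is total fragment and S = P + L + Kd. Plot the separate log Kd values against the largest observed shift changes. Scatter confined to small or barely curved responses is no obstacle. In that case, fit a common Kd, let each peak keep its own δ₀ and Δδmax, and report a bootstrap interval with the methyl-by-methyl range.

Conflict among large, saturating responses suggests multiple occupancy or an artifact. Check pH, solvent matching and referencing, and give separate apparent constants if it persists. Fragments producing only straight lines cannot be placed.

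Before sending the list, remove each methyl in turn and rerank. Flag any pair that swaps as probe-dependent and identify the methyl. Shared fits are well supported for proteins, though the lead hit still deserves an independent binding assay.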